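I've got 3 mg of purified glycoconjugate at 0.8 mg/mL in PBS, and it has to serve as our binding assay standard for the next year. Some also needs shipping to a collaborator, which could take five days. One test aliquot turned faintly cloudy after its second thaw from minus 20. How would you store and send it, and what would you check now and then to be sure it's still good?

I'd store it in single-use aliquots at minus 80 and ship it on dry ice. The cloudiness is probably freeze-thaw aggregation, which PBS encourages because its pH falls as it freezes. Retire that aliquot as a standard.

You have about 3.75 mL, so test a little first, keeping any unfrozen bulk at 4 °C. Compare PBS plus 5 to 10% sucrose with 20 mM HEPES, 150 mM NaCl, pH 7.4, plus the same sucrose. Freeze and thaw each twice, then spin and compare soluble protein and binding with the starting material. If PBS with sucrose passes, use it and avoid the losses of buffer exchange. If both fail, try adding 0.01 to 0.02% polysorbate 20, provided your assay tolerates it.

Spin the final stock cold at about 15,000 g for 10 minutes, measure the concentration, and dispense 20 to 50 µL into low-binding screw-cap tubes. Snap-freeze them and split them between two freezers if possible. Thaw quickly, mix gently and don't refreeze. Without a minus 80, use 50% glycerol in a manual-defrost minus 20 freezer, where it stays liquid.

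Send it early in the week with enough dry ice for seven or eight days, typically 10 to 15 kg in a thick, vented insulated box. Seal the tubes in a barrier pouch, since carbon dioxide can acidify samples, and include the buffer recipe and concentration. Cold packs are an option only if a trial aliquot survives a week at room temperature, as they won't last five days.

Record a baseline from a freshly thawed aliquot, then repeat at one month, quarterly and after shipping. Check clarity, A280 before and after spinning, the ladder on a gel, and a full binding curve alongside an independent control. A drop in soluble protein, growth of the unmodified band, or an EC50 shift beyond normal assay variation warrants testing a second tube. Reserve five or six aliquots now for calibrating the next batch.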